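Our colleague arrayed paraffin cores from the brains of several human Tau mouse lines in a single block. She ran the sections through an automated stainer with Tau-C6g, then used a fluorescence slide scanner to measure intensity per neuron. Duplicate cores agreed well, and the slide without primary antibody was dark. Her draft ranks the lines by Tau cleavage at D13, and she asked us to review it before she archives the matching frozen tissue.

Most people would compare intensities first, as she did. However, Tau-C6g can label paraffin-embedded mouse brain that has no epitope for it, so her scanner may be measuring another target entirely. We recommended withdrawing the ranking and running the frozen tissue on a denaturing western blot, with Caspase-6-digested recombinant human Tau as the standard. She should accept only Tau-sized bands absent from wild-type brain and undigested Tau. Lines without a band cannot be ranked as uncleaved, because cleaved Tau from brain can escape this antibody on blots too.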